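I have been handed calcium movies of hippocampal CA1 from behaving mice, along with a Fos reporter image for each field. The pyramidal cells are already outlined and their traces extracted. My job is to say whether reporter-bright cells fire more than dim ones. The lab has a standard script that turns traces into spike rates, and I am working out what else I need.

First I need each group's integrated ΔF/F per spike, measured by imaging patched cells while triggering known spike counts in our preparation. In slices, Fos-induced CA1 cells give smaller transients per spike despite similar kinetics and intrinsic electrophysiology, so our script probably undercounts them. If responses are roughly linear, I will divide the bright-to-dim ratio of integrated signal per second by the bright-to-dim ratio per spike. Until then, I will read equal inferred rates as suggesting more firing, or a different pattern, in bright cells. That stays provisional, because the slice evidence is thin.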